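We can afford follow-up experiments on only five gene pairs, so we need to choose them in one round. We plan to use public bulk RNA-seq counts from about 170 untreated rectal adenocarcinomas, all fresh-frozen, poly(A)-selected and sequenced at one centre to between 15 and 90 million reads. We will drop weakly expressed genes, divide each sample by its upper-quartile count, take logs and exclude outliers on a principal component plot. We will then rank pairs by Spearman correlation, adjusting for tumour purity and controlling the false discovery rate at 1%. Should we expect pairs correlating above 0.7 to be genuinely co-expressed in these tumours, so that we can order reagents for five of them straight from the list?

With about 170 tumours, sampling noise is a small worry. A correlation of 0.7 is 0.87 on Fisher's scale, where the standard error is about 0.08, so it sits some eleven standard errors from zero. Even a hundred million comparisons would hardly produce that by chance. But the false discovery rate says nothing about whether the shared variation arose in the tumour or the laboratory.

The tissue brings stroma and immune cells with it. Purity adjustment removes some of their influence, although two fibroblast genes could still track each other as the stromal mix changes. That would at least be real covariation in these tumours. Later, at alignment, reads can be misassigned between close paralogues, but such pairs should be easy to recognise among five candidates.

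Between those steps lies a less visible problem. Poly(A) selection loses the upstream parts of broken transcripts, so long genes fall together in degraded samples, and amplification favours different transcripts in different batches. The sixfold range in depth could reflect such differences in preparation, even at one centre. Dividing by the upper quartile corrects only a factor common to all genes. Any gene that rises more or less than proportionally with depth keeps a trend, and two such genes will correlate. Dropping weak genes and outliers leaves a gradient across the whole cohort intact.

Could that reach 0.7? If one technical factor explains 70% of each gene's remaining variance, their correlation is about 0.7 with no biological link. That may be unusual, but biologically stable genes are vulnerable, and taking the top of the list could concentrate them.

We should therefore not order straight from the list. We cannot say how many pairs are artefacts, but the risk is substantial. We should first rerank with log depth, plate or date, and RNA quality as additional covariates, then choose five unambiguously mapped pairs that stay strong within batches and depth bands. Both checks can be finished before we spend anything on reagents.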